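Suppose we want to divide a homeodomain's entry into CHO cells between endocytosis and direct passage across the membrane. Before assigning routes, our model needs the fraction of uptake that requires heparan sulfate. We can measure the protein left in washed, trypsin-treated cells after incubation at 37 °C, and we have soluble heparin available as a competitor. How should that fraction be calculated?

Each reading counts whatever protein survives washing and trypsin. Without additives, write it as U(0) = D + N, where D requires heparan sulfate and N does not. We want f = D/U(0).

If heparin at dose h simply removed D, then f would equal 1 − U(h)/U(0). But heparin can also add signal. With one cationic protein at 7 µM on CHO cells at 37 °C, 12 kDa chains raise recovery up to fivefold below 25 µg/mL and almost eliminate it at 100 µg/mL. We must therefore allow for

U(h) = a(h)D + b(h)N + E(h),

where a and b are the surviving fractions and E is any extra signal. One reading cannot separate these terms. A fivefold rise would make the simple formula return −4 for a protein whose uptake mostly requires heparan sulfate.

Nor can we infer the net effect from the mixing ratio, since a different cationic peptide is strongly inhibited even when it far outnumbers the chains. Three steps follow.

1. Obtain f without heparin, so that E vanishes. Treat cells with heparinases I–III at 0.1 U/mL for 1 h at 37 °C, and estimate f = 1 − U(digested)/U(untreated). Incomplete digestion makes this an underestimate.

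2. Find the competition dose by measuring U(h) in the assay medium at 37 °C. Use zero heparin and r of about 25, 8, 3 and 1 proteins per chain, with h in µg/mL = protein in µM × heparin in kDa / r. Extend upward if nothing inhibits, and choose an inhibiting dose beyond any peak.

3. Locate any extra signal before treating it as entry, using confocal images of labelled protein with surface fluorescence quenched.

Assigning routes will take further experiments, because glycan dependence does not identify a pathway. The value of f we carry into them is the one from step 1.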